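A dead hybrid seems to prove that the replaced part was indispensable. But when the transcription factor Oct4 receives its relative's linker, a careless boundary adds a charged residue from the next motif. That addition, perhaps through charge or spacing, turns partial loss into complete loss. Two changes have been read as one.

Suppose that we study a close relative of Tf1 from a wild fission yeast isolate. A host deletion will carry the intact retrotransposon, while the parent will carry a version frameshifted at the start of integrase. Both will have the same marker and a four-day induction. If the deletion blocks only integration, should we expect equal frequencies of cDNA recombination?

Equality assumes that the frameshift makes just one functional change, and any second change could deepen its effect. Stopping catalysis is the counterpart of replacing the linker, while losing the protein comes along uninvited, like the extra residue. The host deletion would suffer only the first loss. We should therefore suspect that it will recombine more often than the control, and that equality could conceal an earlier defect.

In Tf1 itself, integrase protein raises recombination without being active: catalytic mutants reach about 67% of wild type and a frameshift about 45%. The relative needs its own measurements. Make several active-site substitutions, establish that they prevent integration and preserve protein and cDNA, and assay them beside the frameshift. If the protein contributes here too, they should score higher. Their mean is the frequency to expect from a host blocked solely at integration.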